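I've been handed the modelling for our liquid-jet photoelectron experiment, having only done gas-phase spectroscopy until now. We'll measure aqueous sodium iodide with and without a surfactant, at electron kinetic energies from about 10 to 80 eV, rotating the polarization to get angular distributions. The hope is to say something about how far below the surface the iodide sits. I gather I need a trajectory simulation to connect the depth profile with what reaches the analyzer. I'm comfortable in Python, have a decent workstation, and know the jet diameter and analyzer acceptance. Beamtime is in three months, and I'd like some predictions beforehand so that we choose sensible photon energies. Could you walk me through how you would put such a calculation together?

I'd write a NumPy Monte Carlo for a locally flat surface, then average over the jet's cylinder.

- Launch about 100,000 electrons per energy from depths of 0 to 5 nm, sampling iodide 4d's intrinsic anisotropy.
- Propagate with vibrational and electronic cross sections from Michaud and Sanche's ice data, but use liquid-derived elastic mean free paths with their matching angular distributions. Ice elastic values may scatter too weakly, especially below 20 eV, making iodide seem deeper. Discard electrons that leave your peak window.
- Treat the surfactant as a scattering overlayer, refract or reflect at a roughly 1 eV barrier, and apply your acceptance at each polarization.
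- Save starting depths, so you can reweight for any profile.

Validate against published water O 1s anisotropies, trying both elastic sets, since evidence on which is better is mixed. Then choose four or five energies where profiles stay distinguishable with cross sections halved or doubled. Trust depth changes more than absolute depths, and measure water references at matching kinetic energies.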